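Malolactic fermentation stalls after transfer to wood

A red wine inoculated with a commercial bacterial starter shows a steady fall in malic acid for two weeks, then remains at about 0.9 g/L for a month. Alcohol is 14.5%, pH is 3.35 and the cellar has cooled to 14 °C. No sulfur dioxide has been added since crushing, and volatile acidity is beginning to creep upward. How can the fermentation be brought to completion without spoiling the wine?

The likeliest cause is the cold. At 14 °C, bacteria already stressed by 14.5% alcohol and a fairly low pH can stop working. Warm the wine to 18 to 20 °C, stir the fine lees weekly, and keep the barrels topped and tightly fitted with fermentation bungs.

Before warming, measure volatile acidity, glucose plus fructose, and total sulfur dioxide, and check for Brettanomyces and acetic acid bacteria, which also benefit from warmth. Acetic bacteria point to air exposure, while residual sugar lets lactic bacteria make acetic acid. Total sulfur dioxide above about 40 mg/L, whether from yeast or sulfured barrels, can itself inhibit the fermentation.

Measure malic acid weekly. If it hasn't moved after two warm weeks, the culture has probably died back or was left behind with the lees. Add yeast hulls at about 0.2 g/L, rack after two days, and reinoculate with an acclimatized, alcohol-tolerant Oenococcus oeni strain and a malolactic nutrient. Testing a warm bottle with fresh starter now will show whether this works.

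Once malic acid is below about 0.1 g/L, rack, cool and bring free sulfur dioxide to around 30 mg/L. If volatile acidity approaches 0.7 g/L or climbs quickly, or Brettanomyces is growing, stop waiting. Sulfite the wine and sterile filter at bottling, because residual malic acid is easier to manage than spoilage.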